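Read hastily, a honey that loses potency after catalase treatment owed all that potency to peroxide, which catalase destroys. However, the enzyme also blunts methylglyoxal, a separate antibacterial component, by an uncertain mechanism. Confirming that the peroxide is gone would never expose this.

My other reading concerns clodronate liposomes, given to kill macrophages in a mouse's abdominal cavity. They kill liver macrophages too, and later counts look normal because new cells move in. Both interventions have an extra victim that a sensible check overlooks.

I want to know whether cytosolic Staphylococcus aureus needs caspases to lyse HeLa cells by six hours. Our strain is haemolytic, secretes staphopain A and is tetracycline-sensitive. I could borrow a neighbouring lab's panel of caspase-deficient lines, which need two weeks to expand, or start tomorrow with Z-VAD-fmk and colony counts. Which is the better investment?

The quicker route exposes two organisms to a reagent and credits the result to just one. Anything else that it disables on the way to the outcome gets silently included. Staphopain A sits where methylglyoxal and the liver did, and colony counts are my falsely reassuring check, since early growth is normal without it. I could declare caspases essential when they aren't.

Z-VAD-fmk inhibits purified staphopain A, which itself promotes apoptosis-like death, so protection might partly reflect inhibition of this bacterial enzyme, to an unknown extent. I'll take the two weeks, compare the deficient lines with their parent, and image whether caspases activate before rupture. Any later drug experiment will include protease-deficient and complemented bacteria.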